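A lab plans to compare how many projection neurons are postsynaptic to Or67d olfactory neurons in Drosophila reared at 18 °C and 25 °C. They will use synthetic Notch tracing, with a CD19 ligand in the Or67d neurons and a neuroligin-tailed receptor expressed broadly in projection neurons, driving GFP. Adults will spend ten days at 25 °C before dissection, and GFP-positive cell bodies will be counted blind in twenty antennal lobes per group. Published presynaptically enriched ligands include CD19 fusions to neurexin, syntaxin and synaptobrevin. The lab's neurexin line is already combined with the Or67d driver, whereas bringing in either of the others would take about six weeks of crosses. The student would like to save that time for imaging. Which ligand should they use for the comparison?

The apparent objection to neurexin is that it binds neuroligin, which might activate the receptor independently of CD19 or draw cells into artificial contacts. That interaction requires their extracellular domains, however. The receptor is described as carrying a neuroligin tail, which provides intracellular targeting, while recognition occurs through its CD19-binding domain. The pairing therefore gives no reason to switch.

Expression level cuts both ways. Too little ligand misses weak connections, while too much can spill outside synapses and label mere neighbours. Using one ligand in both groups would cancel that error only if it stayed constant. Rearing temperature could change arbor size, packing or ligand abundance during development, and ten adult days at 25 °C need not erase those changes. False partners could therefore create a difference between groups or conceal a real one. The ligand has to be specific, and presynaptic staining does not establish that.

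No inspection of the three designs reveals which meets this requirement. Limited experimental evidence indicates that neurexin and syntaxin fusions can label neurons of other glomeruli despite convincing enrichment, whereas synaptobrevin can confine labelling to the expected partners. Other labs report mixed results, so neither the extent of this problem nor its explanation is settled.

The lab should make the six weeks of crosses and use synaptobrevin, verifying its specificity locally before the main comparison. A small pilot at both rearing temperatures, with membrane-bound GFP to show dendrites, should label uniglomerular neurons in DA1, the Or67d target. Those with dendrites in other glomeruli should not exceed the background in siblings without ligand. Multiglomerular neurons should be scored separately, since they may be real partners.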